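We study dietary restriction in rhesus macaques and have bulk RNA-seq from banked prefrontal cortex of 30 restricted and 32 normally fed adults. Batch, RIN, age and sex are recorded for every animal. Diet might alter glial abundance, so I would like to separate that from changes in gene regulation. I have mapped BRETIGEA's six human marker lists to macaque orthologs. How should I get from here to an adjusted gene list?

First establish which lists measure anything in your tissue, because the estimator will score all six regardless. In aged human cortex, the oligodendrocyte progenitor (OPC) markers share little signal and their score shifts with the genes chosen, making the other five types the default. That may not carry over to macaques, so let steps 2 and 3 decide.

1. Start with the 100 highest-ranked mapped markers per type. This number is convenient rather than optimized.

2. Within each type, compute Pearson correlations across animals for all marker pairs and take the median. Around 0.1 points to exclusion, whereas 0.4 or more is generally serviceable. Treat these as informal landmarks.

3. Sample 50 markers at random from each top 500, or 25 from the top 250 for OPCs, and estimate composition. Do this 100 times and correlate the estimates between runs. Discard types with both weak marker correlations and poor agreement. Avoid substituting nested lists, which flatter stability, or correlations between a score and its own genes, which are circular.

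4. Score the survivors by BRETIGEA's SVD method. Alternatively, use digital sorting with the median of linear-scale marker expression.

5. Using expression with no covariates already removed, fit `~ diet + batch + RIN + age + sex` plus one term per surviving type. Leave one out as the reference if the estimates sum to one.

6. Ask whether the composition differences between diets are biologically believable. They are relative and cannot establish absolute cell loss.

7. Fit the model without cell terms too. It will tend to exaggerate expression changes that follow a shift in abundance and hide those that oppose it.

Assigning a change to a particular cell type takes further modeling, such as diet-by-abundance interactions on linear-scale expression. Such findings often fail to recur, so seek replication in independent animals.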